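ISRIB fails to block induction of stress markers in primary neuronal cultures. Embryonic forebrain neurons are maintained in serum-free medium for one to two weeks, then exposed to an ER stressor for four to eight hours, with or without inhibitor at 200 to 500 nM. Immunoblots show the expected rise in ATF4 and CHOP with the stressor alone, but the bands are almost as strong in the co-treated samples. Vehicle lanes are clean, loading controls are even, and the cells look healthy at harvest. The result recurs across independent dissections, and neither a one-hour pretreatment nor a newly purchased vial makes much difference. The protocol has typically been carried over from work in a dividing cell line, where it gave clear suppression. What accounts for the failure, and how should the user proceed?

The likeliest explanation is that these markers miss ISRIB's effect in neurons. In embryonic cortical cultures, it can partly restore general translation while leaving ATF4 and CHOP high, despite suppressing ATF4 in cell lines and glia. This may not hold in every culture, so test it with a ten-minute puromycin pulse in sister wells, including a cycloheximide control. Recovered translation means the drug is active. Co-stain ATF4 and MAP2 to separate neurons from glia.

The stress may also be too strong. ISRIB stabilizes active eIF2B and loses its effect once phospho-eIF2α passes a threshold, which a dose inherited from a cell line can exceed. More ISRIB rarely helps, since 200 nM is usually near saturation.

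Titrate the stressor with and without 200 nM ISRIB. Reasonable ranges are 1, 3, 10, 30 and 100 nM thapsigargin or 0.1 to 2 µg/mL tunicamycin. Read ATF4 at two to four hours, allowing the longer time for tunicamycin, and CHOP at four to six. Include a PERK inhibitor, such as 0.5 to 2 µM GSK2606414, and treat the original cell line with the same drug dilutions. Blot for phospho-eIF2α and total eIF2α too, remembering that ISRIB should not lower phosphorylation.

The pattern separates the possible causes:

- If ISRIB rescues translation but only PERK inhibition lowers neuronal ATF4, use translation as the ISRIB readout.
- If ISRIB works only at lower doses, the original stress was saturating. Use the lowest dose giving reproducible induction.
- If it works only early, sustained stress is probably letting the markers accumulate despite partial inhibition. Shorten the exposure and favor ATF4, since CHOP also receives input from ATF6.
- If it now fails in the cell line too, suspect preparation, which a new vial would not fix. ISRIB is poorly soluble, so warm the DMSO stock until clear and mix it rapidly into warm conditioned medium.
- If PERK inhibition also fails, check that the PERK mobility shift was blocked, then consider another eIF2α kinase or mTORC1-driven ATF4 synthesis.

Dose without a full medium change, which itself stresses mature neurons.

If the study requires ATF4 suppression or severe stress, use PERK inhibition backed by knockdown, since GSK2606414 also inhibits RIPK1, and report which outputs ISRIB reverses and over what range.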